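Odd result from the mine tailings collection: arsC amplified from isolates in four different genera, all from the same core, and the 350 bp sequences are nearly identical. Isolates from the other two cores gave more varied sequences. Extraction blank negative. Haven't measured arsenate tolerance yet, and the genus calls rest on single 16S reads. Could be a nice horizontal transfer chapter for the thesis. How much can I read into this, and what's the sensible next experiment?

It's a promising lead, but it doesn't yet show horizontal transfer, or that each isolate carries the gene. arsC does move on plasmids and transposons, but mixed cultures or shared DNA contamination could give the same result, especially if that core was processed as one batch. A clean blank doesn't exclude either, and 350 bp carries limited phylogenetic information.

I'd first restreak each isolate twice from single colonies and extract on separate occasions. Trace template can persist through restreaking and give a repeatable band with the right sequence, so run qPCR for arsC and a single-copy gene such as rpoB, with quantified standards, fresh reagents, no-template controls and a known negative strain. Roughly one or more copies per genome supports carriage, while around a thousandth or less suggests stray DNA or rare carrier cells. In between, test several colonies.

Sequence nearly full-length 16S in both directions from the same preps. Meanwhile, check your existing traces for double peaks and BLAST the arsC fragment, since a match to lab E. coli would suggest contamination.

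If the result holds, sequence one isolate per genus, preferably with long reads. With only four, this could replace the qPCR: look for arsC at about chromosomal depth or above. Nearly identical ars operons and flanking mobile elements in otherwise distant genomes would be strong evidence of recent transfer, particularly with an arsC tree that conflicts with the species tree. If money is tight, amplify and sequence into the neighbouring ars genes, but do the qPCR first, since these can amplify from trace DNA too.

Measure arsenate and arsenite MICs alongside, including isolates from the other cores. Use a low-phosphate medium, because phosphate competes with arsenate for uptake. Tolerance would add functional support, but the genomic context is what would carry the chapter.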